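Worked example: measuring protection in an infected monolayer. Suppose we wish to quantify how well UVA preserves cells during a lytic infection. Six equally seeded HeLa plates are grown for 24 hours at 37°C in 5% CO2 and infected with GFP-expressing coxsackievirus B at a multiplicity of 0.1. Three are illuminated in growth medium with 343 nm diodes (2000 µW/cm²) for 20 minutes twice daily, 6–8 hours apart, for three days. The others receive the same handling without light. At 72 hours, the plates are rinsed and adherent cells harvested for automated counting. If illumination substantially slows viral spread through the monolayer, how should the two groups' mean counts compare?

At a multiplicity of 0.1, only about a tenth of the cells are infected initially. Coxsackievirus B completes a cycle in roughly 6–8 hours, so 72 hours allows it to spread through the unilluminated plates and destroy most of the monolayer. Dead cells detach and are rinsed away, so the count mainly measures survivors.

Could UVA itself remove enough cells to hide protection? Each exposure delivers 0.002 W/cm² × 1200 s = 2.4 J/cm², or 14.4 J/cm² over six sessions with recovery time between them. Substantial killing at this wavelength generally takes larger single doses, roughly ten or more J/cm². Some oxidative stress or slower growth is possible, but it would be small beside the near-total loss caused by unchecked infection. It would also lower the illuminated counts, slightly understating protection.

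If spread is substantially slowed, many more cells will remain attached and continue dividing. The illuminated plates should therefore have a clearly higher mean adherent cell count than the unilluminated plates.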